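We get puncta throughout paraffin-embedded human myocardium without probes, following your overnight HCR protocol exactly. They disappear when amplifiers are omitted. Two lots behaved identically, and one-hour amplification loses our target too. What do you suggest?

My best bet is too much hairpin. In paraffin sections, the usual 60 nM overnight can give nonspecific puncta, probably because excess hairpins stick to tissue or polymerize without an initiator. The amplifier omission result argues against lipofuscin, and two matching lots make a bad batch unlikely. Since one hour loses your target, keep amplification overnight and try 6 nM of each hairpin, or 1 µL of each 3 µM stock in 500 µL total.

Myocardium may need a different level, so compare 6, 20 and 60 nM on adjacent sections, each paired with a no-probe section, and choose the lowest that preserves your target. If puncta persist, extend pre-amplification to one or two hours, add about 100 µg/mL sheared, denatured salmon sperm DNA, and finish with four 15 minute washes in 5× SSCT. Then try four to six hours of amplification.

The other candidate is aggregation or leakage from handling, which would affect both lots. Heat h1 and h2 separately at 95°C for 90 seconds, cool for 30 minutes in the dark, and combine just before use in fresh, fully dissolved buffer.

The quickest diagnostic is h1 alone, h2 alone and both together, all without probes. Puncta with a single hairpin indicate sticking or aggregates, while puncta requiring both indicate polymerization. Spots on bare glass implicate the solution, so spin the hairpins hard before use. If RNase pretreatment removes puncta that require both hairpins, suspect an endogenous trigger and switch amplifier system.

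If sticking persists, try another fluorophore, then fall back on RNAscope with a red chromogen, which is easier than brown to distinguish from cardiac lipofuscin.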